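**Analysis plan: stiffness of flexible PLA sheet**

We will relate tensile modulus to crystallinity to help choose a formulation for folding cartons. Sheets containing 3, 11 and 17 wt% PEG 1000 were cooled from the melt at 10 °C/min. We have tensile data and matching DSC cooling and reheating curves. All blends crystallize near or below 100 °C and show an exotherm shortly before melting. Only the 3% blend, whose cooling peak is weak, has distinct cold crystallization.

The decision that most affects the fit is which crystal form belongs to each thermal step. Using α′ everywhere would seem consistent with the curves. However, sufficient PEG produces α below 100 °C, and the late exotherm may reflect α′ that only appeared during reheating. That shortcut could multiply the crystallinities of the PEG-rich sheets by about 1.3 and distort their relation to modulus.

1. **Assign forms.** For 11 and 17% PEG, we will assume α on cooling and α′ for growth on reheating. For 3%, we will assume α′ in both steps. These choices rest on DSC inference, so we will seek X-ray patterns of cooled and warming specimens, watching for low-angle α′ shoulders on α reflections.

2. **Obtain enthalpies.** We will express both scans as specific heat and integrate the excess above each blend's liquid baseline from the melt to T. Division by the actual PLA mass fraction yields H(T). Nominal fractions may be wrong because PEG can seep out above 10%.

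3. **Set references.** With T in °C, Δhα = 45.7 + 0.74T − 0.0011T² and Δhα′ = 20.9 + 0.74T − 0.0011T² J/g.

4. **Analyze cooling.** We will take the maximum of H divided by the assigned reference. The apparent fall at lower temperatures is attributed to rigid amorphous material.

5. **Analyze reheating.** Holding the cooling α fraction Xα constant (zero for 3% PEG), we will calculate Xα′ = (H − XαΔhα)/Δhα′ and sum the two. Above the conversion exotherm, we will use H/Δhα.

6. **Check consistency.** Both scans must give the same H just above the glass transition. Conversion releases roughly 1 J/g per ten percentage points of α′, so a much smaller exotherm than predicted suggests less α′.

7. **Fit stiffness.** We will use the cooling crystallinities, since the tensile specimens were never reheated. We will name our enthalpy calibration because others give higher values, and note that PEG also softens the sheets directly.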